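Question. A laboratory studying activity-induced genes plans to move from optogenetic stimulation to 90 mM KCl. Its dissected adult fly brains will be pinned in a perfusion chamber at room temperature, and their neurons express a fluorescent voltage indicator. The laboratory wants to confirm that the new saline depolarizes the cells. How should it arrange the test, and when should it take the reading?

Model answer. One stimulus is replacing another, which raises the question of whether it needs longer to act. A response that develops slowly can be mistaken for none, as when tobacco-family leaves engineered to make bioplastic seem unproductive if harvested as soon as a fluorescent reporter peaks. That error requires a delay in the quantity measured. KCl-induced mRNA has one, and needs about 90 minutes where optogenetic induction needs 60.

Here, however, the quantity is membrane voltage. Raising external potassium depolarizes neurons promptly once the solution reaches them, with no transcription to wait for.

An ordinary acute recording is therefore right. Reduce NaCl to balance the added KCl, image a baseline, switch solutions and record over the next few minutes. Compare the change with that after a switch to normal saline.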